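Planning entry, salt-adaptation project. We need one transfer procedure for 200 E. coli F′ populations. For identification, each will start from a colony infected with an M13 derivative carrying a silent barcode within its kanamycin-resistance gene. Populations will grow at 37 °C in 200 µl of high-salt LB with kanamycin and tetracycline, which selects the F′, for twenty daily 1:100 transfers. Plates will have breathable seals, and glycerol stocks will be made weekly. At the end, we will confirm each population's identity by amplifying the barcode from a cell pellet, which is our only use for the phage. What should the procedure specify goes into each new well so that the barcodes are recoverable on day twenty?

Twenty 1:100 transfers amount to about 133 generations, so the barcode must replicate to survive. M13 does so inside living cells without lysing them, and its genome passes to their daughters. A 2 µl inoculum carries on the order of a million infected cells, making chance loss negligible, and a pellet contains ample double-stranded phage DNA for PCR.

High salt might suppress F pili, and evolution might favour mutants that lack them, since tetracycline selects the F′ without requiring pilus function. That would hinder new infection, but an established phage genome needs no pilus to replicate. Reduced phage production would be equally harmless, because only the intracellular barcode is wanted. Deletions that lighten the phage burden should spare the barcode while the surrounding resistance gene is needed. Adding fresh phage would thus contribute little and could disguise a mix-up by introducing the expected barcode into the wrong population.

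All of this rests on kanamycin actually selecting. Salt reduces aminoglycoside uptake, so a dose that works in ordinary LB can be much weaker in this medium. Cells that lose the phage shed a growth cost, and if they also resist reinfection, they could take over while every well remains normally turbid. A 10% advantage over 133 generations gives roughly ten-thousandfold enrichment. PCR can detect a small surviving minority, so outright failure is still unlikely, but the salt acts directly on the selection meant to retain the barcode. One overnight culture of the uninfected parent checks this.

Specify 2 µl of mixed whole culture into 198 µl of fresh high-salt LB with kanamycin and tetracycline, with no added phage. Because salt may weaken kanamycin, use a dose confirmed to prevent growth of the uninfected F′ parent in that medium at the transfer density. The barcodes are then very likely to be recoverable on day twenty.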